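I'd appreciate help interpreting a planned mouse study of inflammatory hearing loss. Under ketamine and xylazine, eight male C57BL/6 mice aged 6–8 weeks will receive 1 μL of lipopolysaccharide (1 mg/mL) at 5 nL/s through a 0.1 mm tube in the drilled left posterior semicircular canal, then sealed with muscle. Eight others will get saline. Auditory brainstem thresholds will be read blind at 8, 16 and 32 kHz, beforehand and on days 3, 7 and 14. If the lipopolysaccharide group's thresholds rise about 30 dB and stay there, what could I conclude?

My first thought is whether the surgery could cause this loss by itself. A microlitre is comparable to a mouse's entire perilymph volume, and pressure or a persistent leak can raise thresholds. However, delivery takes over three minutes, the canal approach leaves the cochlea and middle ear unopened, and the hole is sealed. I would expect a small or transient shift, roughly 10 dB or less, well short of a sustained 30 dB. The saline mice also undergo the same drilling and infusion, so any surgical loss will be measured directly.

I also wonder about the strain, since C57BL/6 mice lose high-frequency hearing early. They will be only 8–10 weeks old at the end, though, so two weeks of ageing should add little, mainly at 32 kHz, and it would affect both groups.

If the saline group stays near baseline, as I expect, I would conclude that lipopolysaccharide delivered to the inner ear causes about 30 dB of hearing loss lasting at least 14 days. I would report the effect at each frequency as the shift beyond that seen with saline. This supports an inflammatory hearing loss model, although identifying the damaged cells would need histology, and showing permanence would need longer follow-up.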